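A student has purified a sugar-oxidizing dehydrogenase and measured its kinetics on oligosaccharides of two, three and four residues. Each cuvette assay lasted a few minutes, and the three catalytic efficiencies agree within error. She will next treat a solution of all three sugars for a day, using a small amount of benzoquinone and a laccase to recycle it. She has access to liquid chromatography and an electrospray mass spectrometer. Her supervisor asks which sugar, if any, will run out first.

Question 1. Can she answer from the efficiencies?

She can only offer a hypothesis. Simple competition predicts rates proportional to kcat/KM times concentration, but apparent constants from brief, separate assays may miss a preference for longer chains during a prolonged mixed reaction. Similar day-long curves for the separate sugars would not settle it either. The effect is unexplained and has little evidence behind it, so she must observe her own enzyme acting on the mixture.

Question 2. What experiment should she perform?

She should combine the sugars at 5 mM each, and also run each alone, with three replicates throughout. She can begin with 10 mM ammonium acetate, 0.2 mM benzoquinone, and 1 mU of dehydrogenase plus 3 mU of laccase per micromole of reducing ends. The combined reaction therefore needs three times as much of each enzyme. She should sample at around 1, 3, 7 and 24 hours, using a pilot to ensure that several samples are only partly converted.

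She then quantifies every sugar and acid by hydrophilic interaction chromatography with evaporative light scattering detection and compound-specific quadratic curves. For quick screening, negative-mode electrospray with ammonium chloride shows each deprotonated acid 20 m/z below its sugar's chloride adduct. Peak heights give product/(product + substrate), but this needs chromatographic calibration because it can read roughly 20 percentage points high at mid-conversion.

Question 3. How does she recognize a real preference?

She first checks that each chain length retains its total of sugar plus acid, since hydrolases can make long chains vanish without oxidation. She then uses the fractional conversions to calculate ln(1 − fA)/ln(1 − fB). A value reliably above one means that A is preferred. If it also exceeds the kcat/KM ratio by more than their combined uncertainty, the cuvette assays understated that preference. The value should hold steady under simple competition, and a trend over time calls for tests with added products.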